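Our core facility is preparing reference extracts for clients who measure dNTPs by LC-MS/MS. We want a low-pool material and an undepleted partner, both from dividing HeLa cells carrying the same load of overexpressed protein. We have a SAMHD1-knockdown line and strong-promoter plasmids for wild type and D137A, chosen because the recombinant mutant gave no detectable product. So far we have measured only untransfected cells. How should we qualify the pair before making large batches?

The dNTP content of an extract reflects the balance of synthesis, consumption and hydrolysis in the cells before harvest. An enzyme that fails to activate in a tube may still shift that balance when overexpressed. D137A has a damaged allosteric site but keeps its catalytic residues, and it can partly deplete cellular pools. Your undepleted reference could therefore run low.

1. Make the undepleted material with the catalytic-site mutant D207N. This is the change that matters most. Treat D137A as a possible intermediate material whose level is still unknown.

2. Pilot empty vector, wild type, D207N and D137A in independent transfections. Harvest them together while they are still dividing, for example at 48 hours, and confirm matched expression by immunoblot.

3. Normalize each dNTP to cell number and check that wild type clearly lowers it. Then compute R = (empty vector − mutant) / (empty vector − wild type). Zero indicates an undepleted pool, and one indicates depletion equal to wild type. R does not give relative enzyme speed.

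4. Estimate uncertainty across transfections, comparing each mutant with both controls. Accept D207N only if its R is close to zero. A pool that is merely higher than wild type does not qualify.

5. Verify the ranking by another method, such as single-nucleotide incorporation.

6. If D137A has R above zero, reduce its expression toward endogenous levels and repeat in knockout cells. These checks ask whether abundance or leftover native subunits support its activity. Neither explanation is established.

7. If clients also want to use the cells for functional assays, test those phenotypes separately, because similar pools need not mean similar behavior.

Support for this ordering is narrow, and reports from different laboratories conflict. Let your HeLa pilot decide whether it applies before you scale up, and assign reference values only from your own measurements.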